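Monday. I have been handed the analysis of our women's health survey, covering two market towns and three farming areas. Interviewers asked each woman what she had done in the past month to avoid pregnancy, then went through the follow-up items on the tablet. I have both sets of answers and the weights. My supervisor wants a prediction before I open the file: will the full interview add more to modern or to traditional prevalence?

My instinct says traditional, because surely women mention an implant. But that assumption is unsafe. Naming each method can uncover plenty of modern use, sometimes doubling implant and injectable reports.

First I must confirm that the follow-ups described every unvolunteered method to everyone, including apparent nonusers, for the same month. I'll count only withdrawal and periodic abstinence as traditional, then calculate weighted shares before and after for modern only (M), traditional only (T), both (C) and neither.

My prediction depends on the counting rule. Modern use gains ΔM + ΔC regardless. Under most-effective-method coding, traditional use gains just ΔT, since a pill user who adds withdrawal stays modern. There I predict modern gains more percentage points. Under any-use coding, traditional gains ΔT + ΔC, and either could lead. I'll report both.

Nonuse must drop by ΔM + ΔC + ΔT, and a cross-tabulation will show who moved. Other groups' findings are mixed, so I'll check each site separately and test large jumps against interviewer codes and insertion or injection dates.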